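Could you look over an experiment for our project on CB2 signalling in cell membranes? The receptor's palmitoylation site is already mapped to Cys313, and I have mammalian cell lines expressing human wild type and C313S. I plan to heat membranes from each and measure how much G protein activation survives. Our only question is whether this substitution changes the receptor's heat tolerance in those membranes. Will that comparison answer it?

Yes, it will. Membrane results can mislead when they are used to choose a CB2 mutant for work in detergent, because C313S looks harmless in membranes yet is strongly destabilized once purified in Façade-TEG with cholesteryl hemisuccinate. They also cannot locate the palmitate. Your site is already mapped, however, and your question concerns the very membranes you will be heating.

Prepare wild-type and mutant membranes in parallel, and keep the ligand, heating protocol and activation assay the same. Reserve an unheated portion of each. Heat the rest, withdraw aliquots onto ice at matching times, and measure G protein activation. Divide each background-corrected reading by that of its own unheated portion, so that a difference in starting activity is not mistaken for a difference in stability. Repeat with independent preparations and see whether the curves separate by more than replicate scatter.

Expect little change with this substitution. Run the experiment as planned, with no purification, and report the result as heat tolerance in membranes.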